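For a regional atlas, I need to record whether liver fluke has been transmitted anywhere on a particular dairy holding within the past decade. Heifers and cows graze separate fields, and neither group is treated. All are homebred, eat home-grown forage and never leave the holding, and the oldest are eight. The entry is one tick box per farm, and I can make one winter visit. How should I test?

With stock that change fields as they age, ask whether a lasting marker could be credited to the wrong place or time. That can happen with fluke. Many untreated cows apparently remain seropositive for years after infection as heifers, probably because a few parasites survive, making the cow pasture look guilty.

For that to mislead you, though, the earlier infection would have to fall outside the area or period being reported. These animals have spent their whole lives on the holding, all within your decade. Heifer infection and adult infection tick the same box.

Bleed a group of the older cows and request ordinary positive-or-negative ELISA results. If there are clear positives, record transmission on the holding. Otherwise, enter it as not detected.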